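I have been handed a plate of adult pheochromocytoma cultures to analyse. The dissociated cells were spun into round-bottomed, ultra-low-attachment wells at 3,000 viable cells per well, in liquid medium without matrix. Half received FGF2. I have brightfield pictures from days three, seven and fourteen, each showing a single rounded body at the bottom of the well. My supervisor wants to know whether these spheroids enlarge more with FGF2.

I should measure the central spheroid in each well and compare its change in size between the two media, as usual.

I did pause over the tumour type. When these cells are grown in matrix domes, some can crawl onto the surrounding floor and produce organoids there from about two weeks. Those remaining inside can form a web and contract into a lump that resembles a giant organoid. That pattern is not widely established, but with domes I would scan from wall to wall and keep the lump out of the yield.

These wells contain no matrix, though. There is no dome to leave, and the coating prevents cells from attaching and crawling away. The curved bottom gathers them in the photographed spot. The central body is the aggregate we deliberately made, and its size is what I was asked about.

My plan is therefore straightforward.

1. I will confirm the image scale and check that each spheroid is in focus and fully in the frame.
2. I will outline them all with the same settings, with the treatment labels hidden, and leave out loose debris.
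3. I will convert each projected area A to an equivalent diameter, d = 2√(A/π). For nearly round bodies, I can estimate volume as πd³/6.
4. I will divide each well's later volumes by its day-three volume, which allows for differences in starting size.
5. I will plot every well and compare the day-fourteen log ratios between the groups, giving the difference and its confidence interval.

I will describe the outcome as a change in spheroid size, since compaction and swelling affect size as well as cell division. Wells from one tumour tell me about that tumour, so a general claim would need more donors. I can start with the pictures I have.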